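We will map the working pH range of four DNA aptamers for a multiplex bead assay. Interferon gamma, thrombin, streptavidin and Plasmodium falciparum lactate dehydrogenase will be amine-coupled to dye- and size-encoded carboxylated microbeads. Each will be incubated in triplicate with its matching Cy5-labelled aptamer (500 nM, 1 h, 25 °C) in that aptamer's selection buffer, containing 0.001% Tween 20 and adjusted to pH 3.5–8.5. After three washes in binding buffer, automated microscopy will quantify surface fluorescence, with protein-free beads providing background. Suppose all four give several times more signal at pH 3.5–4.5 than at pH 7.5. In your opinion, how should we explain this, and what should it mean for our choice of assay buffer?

Bead binding assays are normally run with folded proteins near neutral pH. They rely on the surface having little general attraction for DNA, so that whatever survives washing reflects recognition, and on bare beads being a fair model of background. Neither condition is safe at pH 3.5–4.5. Interferon gamma is already basic, and thrombin, streptavidin and the lactate dehydrogenase will all be below their isoelectric points. Bead carboxyl groups also lose charge, while the DNA backbone stays negative. Each coated bead therefore becomes a small anion exchanger, and acid unfolding may add further sticky surface.

This effect could easily be large enough. At 500 nM, a well-behaved aptamer should already occupy much of its accessible target at pH 7.5, leaving little room for a severalfold gain through tighter binding. Electrostatic adsorption has no such one-per-site limit, and 0.001% Tween will not suppress it. Neutral washes might remove some adsorbed DNA, but acidic washes would preserve it. Protein-free beads cannot reveal the problem because they lack the protein that supplies the charge.

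A real improvement in folding is possible for an individual aptamer, but is implausible for four unrelated ones, especially as cytosine and adenine protonation tends to disrupt ordinary base pairing. Cy5 brightness changes too little over this range to explain the result.

The likeliest explanation is therefore nonspecific adsorption of DNA to positively charged protein, which in a multiplex would cause cross-reaction. The buffer should stay near the selection pH, roughly 7–7.5, with the ions each aptamer requires. To define the working range, each aptamer and a scrambled Cy5 sequence should be tested against all four bead types at each pH. Mismatched pairs will probably also light up in acid, and the buffer should be chosen by the ratio of matched to mismatched signal.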